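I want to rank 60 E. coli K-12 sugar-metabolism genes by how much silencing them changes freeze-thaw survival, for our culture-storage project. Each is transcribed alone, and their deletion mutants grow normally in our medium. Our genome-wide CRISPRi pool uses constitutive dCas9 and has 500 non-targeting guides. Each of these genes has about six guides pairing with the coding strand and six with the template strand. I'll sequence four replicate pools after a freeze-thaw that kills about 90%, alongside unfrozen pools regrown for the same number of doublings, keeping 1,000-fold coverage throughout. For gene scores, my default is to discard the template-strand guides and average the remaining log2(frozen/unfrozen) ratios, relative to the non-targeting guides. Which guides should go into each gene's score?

The choice depends first on which guide orientation silences. Within a gene, dCas9 blocks elongating RNA polymerase efficiently when the guide pairs with the non-template strand, and much less well when it pairs with the template strand. The non-template strand is the coding strand. Because the guides are described by the strand they pair with, the default retains the effective set.

Template-strand guides can repress when they bind a promoter, but nothing stated places them there. Including them wholesale would be expected to pull scores towards zero, by up to about half, while adding little signal. Discarding them still leaves about six guides per gene in each of four replicates.

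The next concern is whether the retained guides report on the intended gene and phenotype. Silencing can spread to downstream genes in an operon, but each of these genes is transcribed alone. Constitutive dCas9 could deplete guides before freezing if silencing impaired growth, but the deletion mutants grow normally in this medium. Any remaining guide-specific growth effects should largely cancel against unfrozen pools taken through the same number of doublings, and averaging six guides dilutes an individual off-target effect.

The 90% kill could create a sampling bottleneck, but coverage is held at 1,000-fold throughout. That corresponds to about 3% counting noise per typical guide at each sampling step, or roughly 0.05 log2 units, before averaging over guides and replicates. The 500 non-targeting guides supply a well-determined zero, so the overall kill drops out of the scores.

None of these concerns overturns the default. Each gene's score should be the mean log2(frozen/unfrozen) ratio of its roughly six guides that pair with the coding strand, relative to the non-targeting guides, with the template-strand guides left out as planned.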